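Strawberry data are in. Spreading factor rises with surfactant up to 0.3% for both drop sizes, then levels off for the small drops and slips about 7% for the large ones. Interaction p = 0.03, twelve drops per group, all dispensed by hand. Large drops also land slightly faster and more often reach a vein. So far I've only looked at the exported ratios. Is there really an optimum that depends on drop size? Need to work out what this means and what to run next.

Possibly, but I'd first suspect air in the large drops. Hand-dispensed drops can trap bubbles, probably more often when larger and richer in surfactant. That inflates the airborne diameter and lowers the ratio even if coverage holds or rises. About one-fifth air would explain your dip. The interaction says the curves differ in shape, which doesn't establish a peak.

1. Start with the images, with concentrations hidden if possible. Score pre-impact bubbles, vein contact, lost droplets and bad outlines, and measure wetted area. If a dip in area disappears without vein hits, veins are the likely cause, though excluding hits also tends to remove the widest spreaders.
2. Plot airborne diameter, area and speed separately against concentration. Compare airborne diameter with (6V/π)^(1/3) for your dispensed volume V, and use that calculated diameter for any ratio. Surfactant also changes how drops detach, so weigh a batch if oversized drops show no bubbles. A constant speed difference alone is unlikely to create a dip, but it does confound size with speed.
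3. Get a confidence interval for the large drops' change in area, accounting for leaf. Twelve drops sharing a few leaves aren't twelve independent replicates.
4. Rerun both sizes at 0.15%, 0.3%, your top concentration and one between those last two. Start with about ten leaves, each receiving every treatment in random order between major veins. Use a clamped syringe, keep liquid volume equal within each size, adjust heights to match speeds and measure at a fixed time.

If area declines for only the large drops on clean, bubble-free landings, you have good evidence for a size-dependent optimum. If it stays ambiguous, repeat on Parafilm to remove leaf structure. For now, 0.3% is a sensible working concentration for both sizes, though the areas may favour more.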